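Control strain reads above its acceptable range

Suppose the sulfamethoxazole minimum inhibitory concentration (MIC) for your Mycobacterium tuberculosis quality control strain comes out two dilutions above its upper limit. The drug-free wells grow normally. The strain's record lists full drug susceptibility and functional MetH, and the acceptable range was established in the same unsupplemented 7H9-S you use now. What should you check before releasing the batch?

A high sulfamethoxazole MIC can reflect what the medium leaves out. In M. tuberculosis with defective MetH, the B12-dependent methionine synthase, vitamin B12 sharply lowers the MIC, and testing without it can mask susceptibility inside macrophages. This control has functional MetH, however, and is being judged against a range set in the same broth. Missing B12 does not explain the failure, and adding it would depart from the conditions under which the range applies.

Work through the ordinary causes.

1. Hold the results for all isolates tested in the batch.

2. Check the plate map, dilution arithmetic, and transcription. Have a second reader score the plate using the endpoint rule that was used to establish the range, since faint trailing growth can inflate sulfonamide readings.

3. Inspect the drug stock for precipitate, and review its age and storage. Prepare a fresh stock, correcting for the powder's stated potency.

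4. Verify the inoculum by colony count. A heavy or clumped suspension can raise the apparent MIC.

5. Examine the sterility wells and a purity plate. A contaminant can grow where the control strain is inhibited.

6. Review recent changes in broth or enrichment lots. Contaminating para-aminobenzoic acid antagonizes sulfonamides, so compare any suspect lot with one that has passed.

7. Confirm the incubation temperature and the day of reading. Late readings can push endpoints upward.

8. Repeat the assay with fresh drug and a low-passage control culture, keeping the usual medium formulation.

If the control is still out of range, continue withholding results and replace one reagent at a time. Once it is back in range, retest the held isolates in unsupplemented 7H9-S and release the results from that passing run.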